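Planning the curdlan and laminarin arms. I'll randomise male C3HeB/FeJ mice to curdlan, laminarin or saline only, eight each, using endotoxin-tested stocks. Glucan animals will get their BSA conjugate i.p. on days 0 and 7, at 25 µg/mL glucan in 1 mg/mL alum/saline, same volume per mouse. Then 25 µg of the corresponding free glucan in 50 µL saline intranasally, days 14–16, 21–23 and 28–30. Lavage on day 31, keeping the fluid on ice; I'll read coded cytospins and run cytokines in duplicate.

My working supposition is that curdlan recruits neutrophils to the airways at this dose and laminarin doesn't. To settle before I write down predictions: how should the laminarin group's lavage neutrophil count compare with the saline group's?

Curdlan is particulate and clusters Dectin-1, whereas laminarin is small and soluble, binding the receptor with little activation. Endotoxin would recruit neutrophils in this TLR4-competent strain, but the stocks are tested.

Could priming alone separate the groups, since the saline mice get no alum or conjugate? That would need inflammation in the airways 24 days after the last peritoneal injection, or a recall response. The acute alum response will be long over, and the challenges contain no BSA for primed T cells to recognise. Anti-glucan antibodies may form, but such short chains should make poorly inflammatory complexes.

I predict that laminarin neutrophil counts will be low and about the same as saline, with macrophages dominating both.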